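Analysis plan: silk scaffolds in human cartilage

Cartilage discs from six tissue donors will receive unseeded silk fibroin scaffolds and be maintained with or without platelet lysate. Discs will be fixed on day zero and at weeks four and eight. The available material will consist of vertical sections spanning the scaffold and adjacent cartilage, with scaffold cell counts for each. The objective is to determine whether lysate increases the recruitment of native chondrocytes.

Counts will be interpreted jointly with surface erosion, because matrix breakdown during culture may liberate cells and mimic recruitment. Masked readers will grade each counted section from 0 (smooth) to 3 (complete surface loss), with day-zero discs establishing existing damage. Using one summary per disc, we will report unadjusted differences and exploratory differences at comparable grade and week, where grades overlap. Increased colonization will suggest release if erosion also increases, and recruitment or proliferation otherwise. Reduced colonization with preserved surfaces will suggest protection. Because outside evidence is inconsistent, we will verify the association across our donors.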